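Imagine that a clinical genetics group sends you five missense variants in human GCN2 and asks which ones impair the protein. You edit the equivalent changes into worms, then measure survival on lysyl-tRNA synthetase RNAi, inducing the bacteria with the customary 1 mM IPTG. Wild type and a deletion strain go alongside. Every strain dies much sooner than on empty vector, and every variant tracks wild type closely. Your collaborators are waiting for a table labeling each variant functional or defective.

Turn down the induction until your deletion strain separates from wild type, and classify nothing before it does. GCN-2 can help a worm manage with less synthetase, but it probably cannot save one that has almost none. Under that much stress, even a dead kinase can look normal, and you would call a damaging variant functional.

So set up cultures at 1, 0.25 and 0.1 mM IPTG, with plates to match. Hold density and induction time steady, and start feeding at late L4. You want wild type to give up about a sixth of its life. The support for that number is slim, which is why your deletion control has the final word. Remember, too, that clones differ. A potent one can remain overwhelming at 0.25 mM, so be ready to keep going down.

Now test the variants, ideally at two doses, each with its own induced vector control. Check by qRT-PCR that silencing is comparable. Use log-rank tests on the treated curves, and compute one minus the ratio of treated to control mean lifespan. Then ask whether each variant's loss resembles wild type's or the deletion's.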